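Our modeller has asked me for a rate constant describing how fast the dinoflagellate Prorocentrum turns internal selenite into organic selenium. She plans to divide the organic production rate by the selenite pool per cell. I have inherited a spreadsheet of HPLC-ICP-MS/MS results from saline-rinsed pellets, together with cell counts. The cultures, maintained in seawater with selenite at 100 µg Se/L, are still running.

Each selenite peak combines what was inside the cells, what lay between them and what stuck to them. Saline dilutes the second contribution but can leave the third. If half the peak is external, her constant comes out at half its true value, and I cannot correct that from the spreadsheet.

I need new pellets, washed with phosphate to dislodge more surface selenite. After collecting cells at 5,700 × g for 20 minutes, I'll resuspend them three times in ice-cold 25 mM sodium phosphate, 0.6 M NaCl and 2.4 mM NaHCO₃ (pH 7.5), spinning each time at 3,800 × g for 10 minutes. The centrifuge stays at 4 °C, and finished pellets go straight into liquid nitrogen.

Support for this recipe is narrow, so I'll run one to three washes on a split culture, with and without phosphate. The extracts should show selenite per cell settling while organic selenium is preserved. Even that residue is only putative, wash-resistant selenite, so I'll tell her the constant assumes it is all internal.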